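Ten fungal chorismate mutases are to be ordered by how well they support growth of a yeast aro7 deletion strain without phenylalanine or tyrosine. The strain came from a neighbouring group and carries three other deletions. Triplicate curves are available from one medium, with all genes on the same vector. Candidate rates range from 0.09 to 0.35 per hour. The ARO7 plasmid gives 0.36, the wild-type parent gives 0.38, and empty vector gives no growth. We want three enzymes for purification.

A hasty decision to reject this borrowed strain would waste weeks and discard usable data. Inherited deletion hosts mislead when a background defect restricts growth, leaving the native rescue far below wild type and different enzymes bunched at that rate. Here ARO7 restores 0.36/0.38, or about 95%, of the parent's rate, and the candidates spread widely beneath it. We will therefore use the existing strain and rank them as usual.

For each culture, we will subtract the medium blank and fit ln(OD) against time over the exponential phase. We will report each candidate's mean slope, its individual replicate values and its rate relative to ARO7. Candidates will be ordered by mean rate, with differences comparable to replicate scatter treated as unresolved.

The three fastest will go forward to purification. Their order describes growth support from this vector, which reflects expression as well as catalysis and could change at another copy number. Assays of the purified proteins will show how their activities compare.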